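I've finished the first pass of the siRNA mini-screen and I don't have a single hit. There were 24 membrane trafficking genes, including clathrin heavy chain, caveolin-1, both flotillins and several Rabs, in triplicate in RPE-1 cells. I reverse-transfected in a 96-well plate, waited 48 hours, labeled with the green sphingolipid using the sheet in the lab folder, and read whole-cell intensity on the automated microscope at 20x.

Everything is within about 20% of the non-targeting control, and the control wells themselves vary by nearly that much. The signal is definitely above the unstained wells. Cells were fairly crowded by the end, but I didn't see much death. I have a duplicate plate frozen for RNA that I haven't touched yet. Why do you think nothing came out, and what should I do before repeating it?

My best bet is that the readout cannot see trafficking. Whole-cell intensity largely reports how much lipid entered the plasma membrane, unless you strip the surface pool, and it misses changes in destination altogether. Check whether the sheet includes a back-exchange with fatty acid-free BSA. If it doesn't, add about six 10-minute washes in 5% BSA at 10 °C after uptake.

Incomplete knockdown comes next, since clathrin and caveolin often need 72 hours or more. Crowding probably adds noise as well, and with controls varying by nearly 20%, you could easily miss modest effects.

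First, run qPCR on the frozen plate for clathrin heavy chain, caveolin-1 and a couple of Rabs. Less than about 70% knockdown means transfection needs work, while good knockdown points toward the assay or lingering protein. Also reanalyze your images for puncta and perinuclear signal per cell, and check for edge effects.

Then run one pilot plate with non-targeting, clathrin and caveolin-1 siRNAs, seeded to reach about 70% confluence at 72 hours. Compare wells with and without back-exchange, at 40x if possible. Include cells kept cold as your no-uptake baseline, and fluorescent transferrin to confirm that clathrin depletion works. Caveolae bud slowly, so caveolin-1 depletion may look normal after brief labeling. This varies between systems, so if your probe is a glycosphingolipid, check a few wells for lysosomal buildup after 3 hours in 5 µM probe at 37 °C and a 1-hour chase. Repeat the screen once warm and cold wells separate cleanly. If single knockdowns still do nothing, try pairs, because uptake routes can compensate for each other.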